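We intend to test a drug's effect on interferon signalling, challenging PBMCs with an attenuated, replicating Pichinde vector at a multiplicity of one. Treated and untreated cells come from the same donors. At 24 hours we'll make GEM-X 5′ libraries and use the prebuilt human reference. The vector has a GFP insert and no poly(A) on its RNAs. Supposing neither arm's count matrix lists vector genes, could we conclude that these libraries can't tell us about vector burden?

Donor variation would be the usual objection, but your pairing takes care of it.

You would be accepting a blank because the method's design seems to predict it. An expected blank rarely gets investigated, although it can arise at the counting stage after the material was collected perfectly well.

Your matrix cannot list genes that its reference omits. Blaming the missing tail would lead you to discard usable evidence about the drug, since the ordinary oligo-dT primer does recover Pichinde RNA. The mechanism is uncertain, with internal priming one candidate. Expect something like a third of untreated monocytes to be positive.

Realign the raw reads before making new libraries. Build a reference with annotated NP, GP, L, Z and GFP coding sequences, and check background in lymphocytes, empty droplets and, if you can include them, mocks. For each donor and arm, report both the positive fraction of monocytes and depth-normalized NP among positives, since the drug could alter either one.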